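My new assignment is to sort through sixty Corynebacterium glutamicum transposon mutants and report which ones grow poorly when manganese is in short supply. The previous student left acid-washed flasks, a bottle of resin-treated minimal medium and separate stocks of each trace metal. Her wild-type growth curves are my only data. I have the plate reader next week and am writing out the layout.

I am tempted to drop only manganese, but a mere 1 µM of iron could rescue the very mutants I want. Whether that happens in this species is unknown to me, so I will test it. Both overnight cultures and assay medium will go without manganese, iron and zinc, with separate wells receiving 1 µM of each. I will shortlist strains whose growth relative to wild type improves with manganese, without discarding any for responding to iron. Since several metals are absent, I must then show specificity another way, by seeing whether importer loss deepens each defect relative to the importer-deficient parent.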